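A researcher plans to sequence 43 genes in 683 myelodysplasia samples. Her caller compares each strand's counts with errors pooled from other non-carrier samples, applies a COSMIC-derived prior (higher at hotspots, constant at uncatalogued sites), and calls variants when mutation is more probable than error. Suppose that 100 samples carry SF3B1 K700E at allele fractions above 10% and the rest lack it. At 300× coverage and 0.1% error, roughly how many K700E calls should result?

Follow a wild-type SF3B1 fragment through the run. It is extracted, waits in storage, and is copied and read. Its sequence is stable throughout, but an occasional copying or reading error makes it look like K700E. Even if the whole 0.1% error rate produced that particular change, a non-carrier would average only 0.3 such reads out of 300. A mutant fragment keeps its substitution through the same steps and arrives in company, with about 30 or more mutant reads spread over both strands. Carriers are excluded from the background, so these reads do not inflate the error estimate.

Could the hotspot prior promote the misread fragments to a call? Roughly ten of the 583 non-carriers might show an error on each strand, but two reads are readily explained by noise. Even with a prior near the true prevalence of 15%, and a broad range of possible allele fractions, a call would need roughly four reads. Noise reaches that in about 3 per 10,000 samples, or around 0.2 across this cohort.

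You should expect about 100 K700E calls, comprising essentially all the true carriers and probably no false positives, or occasionally one.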